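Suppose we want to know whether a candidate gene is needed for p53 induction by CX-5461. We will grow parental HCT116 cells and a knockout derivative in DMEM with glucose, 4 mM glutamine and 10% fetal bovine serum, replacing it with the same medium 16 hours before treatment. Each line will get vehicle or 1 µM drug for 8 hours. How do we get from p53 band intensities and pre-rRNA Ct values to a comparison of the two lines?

Most people would keep the standard 1 µM dose and divide each treated value by its vehicle control. Following the signals back to their source shows that this is right here.

CX-5461 inhibits RNA polymerase I. Processing goes on consuming pre-rRNA while less is made, so the pool shrinks. When ribosome production is disrupted, the ribosomal proteins uL5 and uL18 can bind MDM2 and allow p53 to accumulate. Comparing genotypes therefore requires a dose that gets a response from the parental cells. In HCT116 cells deprived of glutamine, 1 µM moves neither pre-rRNA nor p53, and it takes a higher dose, 10 µM, to restore them. These cultures all have complete medium with 4 mM glutamine, where 1 µM works.

Start with the blot. Within the linear range, band intensity is proportional to the protein's abundance multiplied by the amount loaded. Dividing by a loading control cancels the second factor, giving P = p53 intensity / control intensity.

The lines may have different resting levels of p53, so calculate induction within each line as F = P(drug) / P(vehicle).

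Next take the PCR. With product doubling each cycle, the starting template is proportional to 2^(−Ct). Subtracting the Ct of a stable reference transcript cancels RNA input, giving ΔCt = Ct(pre-rRNA) − Ct(reference).

Remove each line's baseline with ΔΔCt = ΔCt(drug) − ΔCt(vehicle). The fraction of pre-rRNA remaining is R = 2^(−ΔΔCt).

Finally, calculate F(knockout) / F(parental) for each independent replicate. A ratio consistently below one, with a similar fall in pre-rRNA, points to a role for the gene in the p53 response beyond the drug's effect on pre-rRNA. If R also stays near one in the knockout, the difference begins earlier.

Treat at 1 µM as planned, and compare F and R between the lines.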